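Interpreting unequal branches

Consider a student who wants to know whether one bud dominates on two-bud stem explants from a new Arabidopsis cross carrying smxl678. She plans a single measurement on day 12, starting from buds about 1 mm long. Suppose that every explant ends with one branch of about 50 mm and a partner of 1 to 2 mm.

Divide the longer length by the combined length to obtain the relative growth index, which spans 0.5 for equality to 1 for complete dominance. Here it is about 0.97.

Final lengths can conceal dominance when the first branch stops and the second catches up, as often happens in Arabidopsis SIP1pin1smxl678 explants. That sequence lowers the index. In this example the smaller bud has barely grown, so no catching up has occurred. The student should keep her single measurement and report nearly complete dominance at day 12.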